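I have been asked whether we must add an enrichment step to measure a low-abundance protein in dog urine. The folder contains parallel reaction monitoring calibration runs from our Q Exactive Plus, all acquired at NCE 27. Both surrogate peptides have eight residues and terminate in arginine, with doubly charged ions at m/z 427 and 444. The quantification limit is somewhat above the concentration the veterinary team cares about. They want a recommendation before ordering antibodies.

A quick yes would treat this quantification limit as the best the instrument can deliver, when we may be destroying fragments we could be counting. Using CE ≈ NCE × (m/z ÷ 500) × 0.9, I get about 21-22. Peptides of this size, charge and terminus usually respond best at a direct CE of 10-12, so I need to settle the energy before judging enrichment.

I will inject standards from the instrument's floor of 10, going up by 2 until signal clearly drops, and plot the ten or so largest fragments with their sum. The plots may run downhill throughout, in which case I will note a maximum at the instrument limit. Next I will find an interference-free quantifier in urine digest and take the energy from its own plot, making sure the qualifiers still support ion ratios.

The evidence for that low range is limited, so I will check my settings against NCE 27 in triplicate. Then I will repeat the calibration in matrix. Only if that new limit still misses the target will I recommend enrichment.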